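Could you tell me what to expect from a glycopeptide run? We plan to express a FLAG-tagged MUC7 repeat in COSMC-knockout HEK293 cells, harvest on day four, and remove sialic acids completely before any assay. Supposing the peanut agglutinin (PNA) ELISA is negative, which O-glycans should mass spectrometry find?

Most people would ask whether sialic acid is masking PNA's target, but your desialylation covers that. I would look at your reliance on a handicapped protein being wholly inactive. Weakened proteins often do enough for a keen detector to notice. Immunologists meet this when they mutate an antigen-presenting molecule to prevent recognition and T cells still respond, probably because a poor ligand suffices.

Your weakened protein is the synthase C1GALT1, which may occasionally fold without its chaperone COSMC. The spectrometer could record its products, but a Tn-only search would report false uniformity.

Expect mostly Tn, possibly with a little core 1, even in PNA-negative material. Experience varies among labs, so check by searching for Hex1HexNAc1 (+365.1322 Da) as well as HexNAc (+203.0794 Da). Look for precursors 162.0528 Da above the all-Tn forms. Should you need no core 1 at all, switch to a C1GALT1 knockout and confirm the product.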